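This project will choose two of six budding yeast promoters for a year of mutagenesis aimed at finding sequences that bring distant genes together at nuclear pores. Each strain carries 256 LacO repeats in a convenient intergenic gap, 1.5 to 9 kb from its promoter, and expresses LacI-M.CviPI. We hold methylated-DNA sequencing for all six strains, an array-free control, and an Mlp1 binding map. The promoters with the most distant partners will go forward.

Ranking will wait until array positions are comparable. An array within about 3 kb of a pore attachment site can report several-fold to over tenfold fewer distant partners than one 6–9 kb away, probably because anchored chromatin explores little space. Raw totals could therefore select promoters for where their arrays happened to fit.

1. We will tabulate each array's distance to the nearest Mlp1 peak, searching both sides.
2. Strains with less than 6 kb of separation will be rebuilt at 7–9 kb. Good local methylation will not exempt a strain, since that signal persists beside an anchor.
3. We will count nucleosome-depleted regions that exceed the control at log2 fold change above 0.7 and adjusted P below 0.05, retaining those beyond 30 kb or on other chromosomes.
4. Promoters will be ranked at similar spacing, with the distance printed beside each total. Any that cannot be remapped will be listed as unresolved.

The target spacing rests on limited evidence, and insertion context may matter. Both finalists will therefore be checked with a second offset insertion before mutagenesis begins.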